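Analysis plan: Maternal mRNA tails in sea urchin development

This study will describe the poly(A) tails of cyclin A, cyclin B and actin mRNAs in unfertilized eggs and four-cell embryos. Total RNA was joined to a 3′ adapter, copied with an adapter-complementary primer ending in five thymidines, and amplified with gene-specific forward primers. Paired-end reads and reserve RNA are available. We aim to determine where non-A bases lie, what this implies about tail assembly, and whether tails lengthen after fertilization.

All existing reads come from one ligation-PCR workflow, so they share its biases. Such amplicons can show about as much U as A at the start of the tail when other methods show little enrichment. Neither greater depth nor reanalysis can exclude this, and interpretation will therefore depend on independently prepared libraries.

1. We will state what was selected. Our primer favors A-ended molecules, so we will not estimate U-only or terminally uridylated tails from these amplicons.

2. We will merge pairs, verify each UTR boundary against the genome, and extract the bases between UTR and adapter. The U fraction at a position will be its U count divided by the number of tails reaching it.

3. As the decisive test, we will make ribodepleted RNA-seq libraries from reserve RNA at both stages, without adapter-anchored, gene-specific PCR. We will seek a few dozen junction-spanning reads per transcript and stage, enough to distinguish about half from a few percent. Any direct RNA sequencing will be read cautiously, because homopolymer miscalls can produce scattered U. Sanger clones, which share ligation and PCR, will count only as checks of sequencing and processing.

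4. For each transcript, we will compare the occurrence, frequency and location of non-A bases separately and report counts for every method.

5. We will interpret only concordant features. Replicated junction U will prompt inspection of individual reads for U followed by A before we propose an order of addition. Untested or unreplicated enrichment will be reported as a possibly technical amplicon observation, without a mechanism.

6. We will assess length separately, checking the direction of change between stages processed in parallel against gel shifts, since sequencing tends to underestimate length.

Evidence about this discrepancy is limited and its cause is unknown. We will therefore apply no correction factor and will judge each transcript by its own comparison.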